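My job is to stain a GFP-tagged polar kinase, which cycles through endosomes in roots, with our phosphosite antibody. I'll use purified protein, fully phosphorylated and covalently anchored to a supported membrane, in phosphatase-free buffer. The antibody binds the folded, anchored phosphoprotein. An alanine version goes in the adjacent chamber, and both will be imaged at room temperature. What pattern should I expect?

I'm comparing a label for all the protein with a label for one form, and those can disagree if the form is short-lived and goes elsewhere. In roots, that is probably how a kinase can have a bright but unstained membrane pool, with signal emerging only after internal trapping.

For that to happen, the modified molecules must be able to leave or lose their mark. Mine can do neither, since they are tethered and there is no phosphatase. Every copy starts phosphorylated and remains in place. I expect wild-type staining to follow GFP, with little in the alanine chamber, and I'll use them as ordinary positive and negative controls.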